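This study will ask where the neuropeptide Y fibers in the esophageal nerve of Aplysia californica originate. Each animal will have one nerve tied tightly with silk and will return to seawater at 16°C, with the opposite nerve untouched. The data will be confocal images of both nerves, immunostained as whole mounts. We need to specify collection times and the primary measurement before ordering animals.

We will fix at three days and measure loss as well as gain relative to the untouched nerve. Cholecystokinin staining in this same nerve fades on the disconnected side by then without detectable buildup, so an early search for accumulation alone could miss a signal. Neuropeptide Y may behave differently, so a second group will be fixed later.

Each side's mean intensity will be divided by that of the matching intact stretch, imaged identically. We will seek the cell bodies opposite a faded side, or on a brightened side, by backfilling and immunostaining.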